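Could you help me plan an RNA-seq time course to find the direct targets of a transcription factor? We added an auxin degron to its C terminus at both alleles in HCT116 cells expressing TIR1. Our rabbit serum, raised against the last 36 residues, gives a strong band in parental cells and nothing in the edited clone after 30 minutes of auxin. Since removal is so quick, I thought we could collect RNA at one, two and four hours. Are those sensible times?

Your schedule depends on when the factor disappears, and this blot cannot tell you. The degron adjoins the serum's target. If binding needs the free terminal carboxyl group, the edited lane will be blank even when full of fusion protein. You could end up sequencing cells that have lost nothing.

Before collecting RNA, blot parental and edited cells, each with and without auxin. Probe one copy with your serum and another with an antibody against a distant region. The deciding lane is the untreated clone, which must show a band at the factor's apparent mass plus the degron's. Your serum may pass, since the frequency of this failure is unknown. If only the other antibody finds the band, switch to it. If neither does, expression is unconfirmed and sequencing should wait.

Next, blot an auxin time course alongside dilutions of untreated clone lysate, which establish the linear range and detection limit. Calculate depletion as 1 − (treated signal / untreated signal), after correcting for loading. Start RNA sampling once that verified band has largely gone, with matched untreated controls.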